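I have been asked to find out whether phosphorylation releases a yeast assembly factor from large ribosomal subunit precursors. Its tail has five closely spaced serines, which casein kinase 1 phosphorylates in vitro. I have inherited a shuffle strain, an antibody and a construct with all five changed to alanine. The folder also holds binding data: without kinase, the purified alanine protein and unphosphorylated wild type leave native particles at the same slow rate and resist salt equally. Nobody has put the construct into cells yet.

Is this one mutant enough to start with? It would be a poor choice if the serines also helped hold the factor on the particle. Replacing them all could then let it slip off without the kinase, and the cells would look healthy even though phosphorylation normally drives release. In that case I would want partial mutants from the outset, especially one covering the best kinase consensus sites.

But the binding has already been measured, on native particles and with this very mutant. It holds on as firmly as unphosphorylated wild type, so there is no loosened grip to hide a release defect. Changing all five also covers the possibility that the sites are redundant.

I will go ahead with the existing construct. I will shuffle it in, confirm normal protein levels, and compare growth, gradient distribution and rRNA processing with wild type. A release block should increase the particle-bound fraction and stall later maturation. If I see that, I will add a phosphomimetic and make subsets to locate the important sites.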